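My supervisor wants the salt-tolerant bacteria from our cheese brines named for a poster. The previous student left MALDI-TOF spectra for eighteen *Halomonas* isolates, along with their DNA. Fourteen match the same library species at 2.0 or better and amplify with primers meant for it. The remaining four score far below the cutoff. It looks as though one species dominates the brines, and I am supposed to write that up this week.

Before I claim one species, I should ask what else those fourteen could have matched. *Halomonas* is a large genus. If our library omits the nearest relatives, several species with similar proteins could collect under one name, and conserved primer sites could make the PCR agree. The four failures offer no reassurance about organisms that close. In that case, the poster should say "*Halomonas* sp.", with the match marked as provisional.

For firmer names, I need almost complete 16S sequences, without relying on a 97% or 98% cutoff, followed by a bootstrapped maximum-likelihood tree of concatenated housekeeping genes. I will include type strains and verified isolates and accept only placements within a species cluster. Borderline isolates get a two-way average nucleotide identity comparison with the type strain, where 95–96% marks the species limit.

This problem rests on little evidence and does not appear in every lab. To check ours, I will add sequence-verified spectra, borrow the closest relative, and see whether the scores and spectral clustering distinguish it.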